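Cells in disturbed surroundings may stop showing the signal by which we recognise them. A macrophage reporter marks essentially every immune cell in healthy zebrafish retina, yet misses many apparent macrophages after injury, possibly because they express it late or turn it down. Checking it in healthy tissue gives no warning.

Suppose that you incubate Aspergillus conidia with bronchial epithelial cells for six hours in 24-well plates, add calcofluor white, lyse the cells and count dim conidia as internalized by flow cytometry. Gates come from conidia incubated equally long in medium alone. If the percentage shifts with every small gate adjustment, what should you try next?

Here too, a marker is calibrated in undisturbed cells and trusted in disturbed ones, which may not display it. Medium alone corresponds to healthy retina, and coculture to injury. Epithelial cells leave even external conidia weakly stained, probably by arresting germination. Because dim means "inside", uptake looks far too high, and time-matched controls cannot correct it. Measure position instead.

1. Label all conidia before infection.
2. Fix, then stain host membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes).
3. Collect confocal z-stacks through whole cells.
4. Score 100–200 cell-associated conidia per well in orthogonal views, calling only fully enclosed ones internal.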